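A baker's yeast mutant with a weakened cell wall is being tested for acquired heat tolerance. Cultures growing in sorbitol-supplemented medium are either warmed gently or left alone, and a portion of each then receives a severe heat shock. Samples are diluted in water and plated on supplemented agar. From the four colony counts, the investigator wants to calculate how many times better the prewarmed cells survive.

A quick ratio would blame heat for deaths that may have occurred in the water, where weak-walled cells can burst.

Let N be the live cells before heating, S the fraction surviving heat, and d the fraction surviving dilution. After adjustment for volumes, the unheated count is N × d(unheated), and the heated count is N × S × d(heated). Their ratio is S × b, where b = d(heated)/d(unheated). It follows that:

Apparent protection = true protection × b(prewarmed) / b(not prewarmed).

If prewarming merely doubled b, it would appear to double heat survival. Replication would reproduce the error.

The solution is to bring every d near one. Estimate it by holding all four sample types in water, 1 M sorbitol and supplemented medium for the longest handling time, plating, and dividing each count by its medium counterpart. Then repeat the experiment, including the parent strain, in a diluent that preserves recovery throughout.

The same algebra makes PBS counts unsafe for declaring trehalose dispensable in Candida albicans tps1Δ. The size of any loss in this wall mutant must be measured directly.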